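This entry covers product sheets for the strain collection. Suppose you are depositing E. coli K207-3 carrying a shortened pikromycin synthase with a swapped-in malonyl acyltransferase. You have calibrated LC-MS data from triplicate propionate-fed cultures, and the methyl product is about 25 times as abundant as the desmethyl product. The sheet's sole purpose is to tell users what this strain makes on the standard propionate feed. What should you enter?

Enter the result as measured.

1. Use your existing cultures. Limited malonyl-CoA can make such data misleading when someone is deciding whether an acyltransferase is usable, but this sheet asks only what the strain makes on propionate, which you measured directly.
2. List both titres and divide desmethyl by methyl molar concentration, because users need both amount and composition.
3. Name the host, feed and culture conditions, since the numbers describe that combination.
4. File the sheet with a desmethyl-to-methyl ratio of about 1:25.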